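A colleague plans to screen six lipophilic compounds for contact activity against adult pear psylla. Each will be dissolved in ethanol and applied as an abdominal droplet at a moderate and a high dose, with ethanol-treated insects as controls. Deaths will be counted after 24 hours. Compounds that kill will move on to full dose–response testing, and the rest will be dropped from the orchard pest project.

The weak point is the rule for dropping compounds. Survival after a solvent-only droplet can mean that a good insecticide was poorly delivered. In adult Asian citrus psyllids, 0.01% Tween-80 increases the topical potency of VU041 more than tenfold, and even much higher doses can fail without that surfactant. The high dose in this plan is therefore no safeguard.

That benefit is established for a different compound and species, and lipophilicity alone may not identify which compounds need help. It is a reason to build the following small comparison into this screen.

1. Prepare the second vehicle by bringing 100 µL of Tween-80 to 10 mL in absolute ethanol and diluting one part of this with 99 parts ethanol.
2. Make each compound's moderate and high doses both in this 0.01% vehicle and in plain ethanol.
3. Divide one cohort of adults among those treatments and two control groups, one for each vehicle. Chill and dose them alike, keeping droplet volume constant.
4. Count deaths at 24 hours, looking for control mortality below 10%.
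5. Calculate (T − C)/(1 − C) for each treatment, where T is its proportion dead and C is the proportion dead in its own vehicle control.

Retain Tween-80 wherever it improves kill. It can be left out where both preparations work equally well, and it should be reduced or replaced if it kills controls. The 0.01% level is a starting point and may not be the best one. For a compound that fails both ways, another carrier or injection is worth trying.

The later dose–response tests should use the chosen vehicle in every dose and control, and name it alongside each potency estimate. I recommend going ahead with both vehicles and dropping no compound on its ethanol result alone.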